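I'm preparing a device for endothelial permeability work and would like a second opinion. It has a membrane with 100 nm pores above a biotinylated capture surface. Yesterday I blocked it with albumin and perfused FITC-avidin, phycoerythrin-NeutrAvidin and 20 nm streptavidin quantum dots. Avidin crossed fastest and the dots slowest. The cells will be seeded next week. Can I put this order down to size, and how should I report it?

Yes, size is the right explanation. It becomes misleading when living endothelium offers coated dots an apparent shortcut through cell bodies while proteins are confined to junctions. Your device has no cells yet, so everything diffuses through the same pores, where larger objects move more slowly and are more hindered.

Confirm that the signal is linear and the capture surface unsaturated. For each tracer, divide the accumulation slope by the luminal signal from the same segment and multiply by luminal volume over membrane area. Report these bare-membrane permeabilities against hydrodynamic diameter.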